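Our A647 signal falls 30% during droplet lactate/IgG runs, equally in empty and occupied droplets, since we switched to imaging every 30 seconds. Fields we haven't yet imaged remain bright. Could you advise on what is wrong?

This is almost certainly photobleaching, since the loss is independent of cells and spares unimaged fields.

1. Image A647 every 5 to 10 minutes, which is usually enough for IgG secretion, and keep 30 seconds for lactate only if you need it.
2. Halve the red excitation power or exposure, using 2 × 2 binning to recover signal if the beadlines stay resolved. Rerun your IgG standards at the new settings.
3. Focus in brightfield and shutter the light between frames.

To confirm, take a full run's exposures rapidly on a fresh field, which should fade similarly. If fading persists with fewer red exposures, reduce the lactate excitation too. Avoid oxygen scavengers, which disturb cells and oxidase assays.

For existing runs, normalize to empty droplets in the same field and frame, treating the rates as approximate because bead-bound dye may bleach differently.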